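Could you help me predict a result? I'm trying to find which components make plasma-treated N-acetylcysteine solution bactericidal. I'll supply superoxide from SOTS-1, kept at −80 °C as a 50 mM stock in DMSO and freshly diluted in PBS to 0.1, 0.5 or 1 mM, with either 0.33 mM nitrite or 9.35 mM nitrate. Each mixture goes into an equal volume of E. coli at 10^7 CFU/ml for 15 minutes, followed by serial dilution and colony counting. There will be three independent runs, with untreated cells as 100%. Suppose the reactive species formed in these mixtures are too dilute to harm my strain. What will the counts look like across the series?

Let's put the final concentrations on the board first. Mixing with an equal volume of cells halves everything, giving 0.05, 0.25 or 0.5 mM SOTS-1, about 0.17 mM nitrite or 4.7 mM nitrate, and 5 × 10^6 CFU/ml. SOTS-1 decomposes with a half-life of roughly an hour or more at 37 °C, and more slowly on the bench. In 15 minutes we therefore release at most a few tens of micromolar superoxide in total, with far less present at any instant. That fits our supposition that the reactive species are harmless.

Now, could something else kill? DMSO rises in step with SOTS-1, so solvent toxicity would look like a dose response. Our top dose is a 50-fold dilution of stock, giving 2% DMSO, which becomes 1% on the cells. The lower doses give 0.5% and 0.1%. E. coli generally needs several percent just to slow its growth appreciably, and considerably more to be killed within minutes. We are at least roughly tenfold short of that, and serial dilution removes the exposure before plating.

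What about the salts? Nitrite becomes bactericidal in acid, but PBS carries roughly 10 mM phosphate against at most 1 mM donor, so we stay near neutrality. About four pH units above the pKa of nitrous acid, only around one nitrite in ten thousand is protonated, giving tens of nanomolar. That is negligible, and a few millimolar nitrate is also harmless over this time.

So we expect a flat series at about 100% of untreated, within ordinary plating scatter, with no trend across SOTS-1 doses and no difference between nitrite and nitrate. With the untreated cells given an equal volume of PBS, every tube should come out near 5 × 10^6 CFU/ml. That would show that these mixtures do not kill at this exposure, while leaving open a role for the same species in the plasma-treated solution.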